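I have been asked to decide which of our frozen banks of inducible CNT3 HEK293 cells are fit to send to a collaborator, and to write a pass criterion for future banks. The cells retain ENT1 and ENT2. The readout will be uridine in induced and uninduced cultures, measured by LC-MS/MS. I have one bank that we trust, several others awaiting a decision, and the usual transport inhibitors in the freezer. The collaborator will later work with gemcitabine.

My verdicts will rest on a ratio, so I must settle what controls its denominator first. Dipyridamole looks attractive because it blocks both ENTs. Yet it can double the induced uridine signal while roughly quadrupling the control, making a good bank look weak. The instrument sees the cells' own uridine, which blocked exits may retain. That mechanism is untested and the evidence covers one cell system. I will provisionally use 50 nM nitrobenzylthioinosine (NBMPR), which blocks ENT1 and tends to keep controls low, and check it on the trusted bank.

1. I will prepare 125 mM NaCl, 25 mM HEPES-NaOH (pH 7.4), 5.6 mM glucose, 4.8 mM KCl, and 1.2 mM each of KH₂PO₄, CaCl₂ and MgSO₄.
2. Induced and uninduced cells on polyornithine-coated 60 mm dishes will equilibrate in 4 mL of this buffer for at least 20 minutes at 37 °C.
3. I will replace it for 10 minutes with 2 mL warm buffer containing 10 µM uridine and either no inhibitor, 50 nM NBMPR or 5 µM dipyridamole, in triplicate. Each condition gets uridine-free blanks.
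4. After four washes with 4 mL ice-cold buffer, I will lyse in 1 mL methanol for analysis, measuring protein in parallel dishes.
5. I will express results as pmol/min/mg protein and pick the highest induced/uninduced ratio. Raised blanks would suggest retained endogenous uridine. I won't subtract them, since they can be half the control and would make the ratio unstable.
6. With the inhibitor fixed, I will set the pass threshold from our known-good material, refine it as more good batches accumulate, and test the waiting banks identically.

For quantifying transport, I would report clearance, (induced rate − uninduced rate)/substrate concentration, while uptake is linear. I must also tell the collaborator to repeat the inhibitor comparison, because gemcitabine has negligible blanks and may do best with dipyridamole.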